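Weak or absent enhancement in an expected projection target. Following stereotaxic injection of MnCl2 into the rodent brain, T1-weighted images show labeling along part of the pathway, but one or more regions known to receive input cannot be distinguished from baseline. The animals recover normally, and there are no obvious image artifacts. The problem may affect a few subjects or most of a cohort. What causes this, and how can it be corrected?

The likeliest cause is too little manganese reaching the neurons that project to that target. Failure in a few animals points to the injection, whereas failure in most points to timing or sensitivity.

1. The injection was misplaced or leaked. Projections are topographic, so a small miss can spare one target. Check placement and signal in the ventricles on a scan within an hour of surgery. Deliver about 100 nL of 50 to 100 mM MnCl2 over 10 minutes through a glass pipette, and wait 10 minutes before withdrawing.

2. The scan was too early or too late. After a few nanoliters into mouse cortex, direct targets, even in the brainstem, can enhance by 6 hours and fade by 24 as the injection site empties. Those beyond a heavily loaded relay may keep gaining and need 48 or more. Larger doses or brains may shift this timing, so image two pilot animals at 6, 24 and 48 hours.

3. The enhancement is too small to see. Sparse terminals and small nuclei are easily lost to partial volume or coil falloff. Measure atlas-defined regions against a registered, normalized baseline, or use T1 mapping.

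4. The dose damaged the source neurons, which can happen despite normal recovery. Check a Nissl stain and reduce the concentration if there is cell loss.

Inspect the injection sites first, then run the time course. If the target stays blank, inject a conventional tracer such as BDA at the same coordinates. Good labeling implicates manganese sensitivity, while poor labeling means the coordinates need revising.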